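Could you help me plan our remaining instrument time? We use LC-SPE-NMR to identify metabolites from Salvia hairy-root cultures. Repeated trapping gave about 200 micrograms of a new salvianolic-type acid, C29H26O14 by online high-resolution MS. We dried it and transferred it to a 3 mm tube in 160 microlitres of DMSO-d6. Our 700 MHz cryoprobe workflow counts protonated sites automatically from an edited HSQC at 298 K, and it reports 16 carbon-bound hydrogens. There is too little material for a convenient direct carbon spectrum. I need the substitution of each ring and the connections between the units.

Individual aromatic and oxymethine resonances of these acids can broaden into the noise in DMSO-d6 while the rest remain narrow. Broad signals also decay during the HSQC transfer delays, so even a cryoprobe can miss them. Your automated count is a lower limit, and accepting it could put a substituent where a hydrogen belongs. I would work in this order.

1. Record an ordinary proton spectrum and integrate it against a sharp one-proton line. Calculate missing H = 26 − observed C–H − exchangeable H, counting only exchangeable protons for which you have evidence. If the assignments already satisfy the formula, skip to step 6.

2. Pair up the couplings. An aromatic doublet of doublets near 8 and 2 Hz points to a meta proton, whether or not the software found one.

3. Add D2O to the same tube, beginning with about two microlitres, then mix, reacquire and recount. This is the step that matters most. The OH and COOH peaks will fade, but your interest is in peaks that were not there before. Inspect the overlay yourself, because automatic picking may reject broad singlets.

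4. If any protons, carbons or correlations remain unlocated, acquire HSQC and HMBC at about 328 K, provided your probe permits it. Read the carbon shifts from the cross-peaks, which also spares you a direct carbon experiment.

5. If broadening survives warming, recover the material and try methanol-d4 or acetone-d6. Use the conditions that give the fullest set of signals.

6. Now decide the substitution of each ring and link the units by HMBC. Where no correlation crosses an ether, use NOESY, paying particular attention to any recovered protons.

7. Confirm that all 29 carbons and 26 hydrogens are explained and that no coupling lacks a partner.

The evidence comes from very few compounds, and the suspected cause, exchange between conformations or hydrogen-bonded states, is untested. Adjust the D2O amount and temperature according to what your own spectra show.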